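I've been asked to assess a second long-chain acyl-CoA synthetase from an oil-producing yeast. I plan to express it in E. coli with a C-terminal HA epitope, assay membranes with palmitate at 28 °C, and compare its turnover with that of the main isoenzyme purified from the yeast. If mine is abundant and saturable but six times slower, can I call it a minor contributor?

Only one side of my comparison carries an attachment. Added bulk near a surface that must meet another can spoil the fit without reducing the amount present. I remember that guide RNAs for live imaging can stop working when dyed at their protein-binding end, probably through disturbed folding or recognition, yet work when dyed at the other.

My vulnerable end could be the small C-terminal domain, which closes to complete the active site. If HA interferes, I would dismiss a perfectly capable enzyme. Human ACSL6 can remain active yet run about tenfold slower with a short C-terminal tag than with an N-terminal tag, probably for that reason. Even there the evidence is mixed, so for yeast I have only grounds to check.

I'll move HA to the N-terminus and keep the native ending. I'll express both versions and an untagged one separately, quantify them with an antibody against the enzyme, and compare Vmax and Km. Only the untagged kinetics, together with abundance in the yeast, could justify calling it minor.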